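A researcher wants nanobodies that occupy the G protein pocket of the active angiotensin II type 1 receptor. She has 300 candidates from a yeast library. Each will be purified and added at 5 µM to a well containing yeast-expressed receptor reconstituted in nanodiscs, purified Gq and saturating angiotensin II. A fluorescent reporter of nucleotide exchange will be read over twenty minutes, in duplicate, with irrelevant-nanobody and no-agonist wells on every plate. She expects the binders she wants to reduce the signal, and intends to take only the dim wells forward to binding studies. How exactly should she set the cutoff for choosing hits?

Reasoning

First, can the nanobody reach its site? Nanodiscs expose both receptor faces, so the pocket is accessible, and saturating angiotensin II favours the active state. Purifying each candidate and fixing its concentration removes most bias from expression differences. At 5 µM, a useful binder should compete well, assuming the usual submicromolar receptor concentration and no great excess of Gq.

Could a desired binder brighten the well instead? It may stabilise the active receptor, but a receptor with its pocket occupied cannot also engage Gq, so exchange should fall. Enhancers binding elsewhere aren't what she wants. Inactive receptor from yeast or sluggish Gq exchange could narrow the assay window, but her controls will show that directly. Some dim wells may contain extracellular blockers or Gq binders, which the binding studies can sort out. I see no strong reason to expect her selection to discard good pocket binders, so she can go ahead as planned.

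For the cutoff, she should fit the slope over the early, linear part of each trace, using the same interval across the plate. This avoids plateaus hiding partial inhibition and removes constant fluorescence offsets. Percent inhibition is then 100 times the irrelevant-nanobody slope minus the candidate slope, divided by the irrelevant-nanobody slope minus the no-agonist slope, using that plate's control means.

I would call a hit when both duplicates fall more than three standard deviations below the irrelevant-nanobody mean and average at least 30% inhibition. The 30% is a practical choice that retains moderate competitors. The standard deviation should come from at least eight control wells per plate, since the candidates may include many real inhibitors. She should repeat plates with a Z prime below about 0.5, then advance the hits in order of inhibition.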